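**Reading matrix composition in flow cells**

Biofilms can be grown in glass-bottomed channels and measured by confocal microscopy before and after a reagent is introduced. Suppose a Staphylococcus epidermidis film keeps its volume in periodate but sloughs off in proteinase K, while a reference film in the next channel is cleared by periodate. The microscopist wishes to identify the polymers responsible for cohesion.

Volume falls when load-bearing polymers give way. Periodate can spare films supported by poly-N-acetylglucosamine (PNAG), probably by leaving its backbone unbroken, even while clearing a reference. Protease sensitivity cannot exclude PNAG either, since both polymers may be essential.

Fill a parallel channel with PNAG-cleaving dispersin B, starting from the microplate conditions of 20 µg/ml for 30 minutes at 30°C, and compare volume loss with a buffer-only channel. Removal by each enzyme indicates a mixed matrix. Not every laboratory observes periodate resistance, so compare periodate with dispersin B in your own system.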